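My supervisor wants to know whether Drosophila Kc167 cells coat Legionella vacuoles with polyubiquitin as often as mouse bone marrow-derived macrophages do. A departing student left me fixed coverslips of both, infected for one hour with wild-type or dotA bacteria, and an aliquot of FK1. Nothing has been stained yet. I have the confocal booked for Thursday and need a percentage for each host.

Before trusting either percentage, I need to know that a ring would be visible. FK1 stains the cytosol too, and a bright cell could look negative despite coating its vacuoles. Evidence for this in Kc167 is very thin, and labs disagree even about U937. Intact U937 cells and mouse macrophages usually work, giving roughly 55–80% positive wild-type vacuoles.

So I'll stain the existing coverslips first and image them at one unsaturated setting. The deciding question is whether wild type clearly differs from dotA within each host. If it does, I'll count at least 100 vacuoles per replicate against the dotA cutoff.

If glowing cytosol hides the wild-type signal, I'll label that host as not reliably assessable intact and repeat both infections. I'll crack the cells gently in cold, isotonic buffer with protease and deubiquitinase inhibitors and no detergent, clear the nuclei, and spin the supernatant onto coated coverslips for fixation and staining. A membrane marker will identify vacuoles. Mouse scores must hold steady and dotA must stay negative before I interpret the fly result.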